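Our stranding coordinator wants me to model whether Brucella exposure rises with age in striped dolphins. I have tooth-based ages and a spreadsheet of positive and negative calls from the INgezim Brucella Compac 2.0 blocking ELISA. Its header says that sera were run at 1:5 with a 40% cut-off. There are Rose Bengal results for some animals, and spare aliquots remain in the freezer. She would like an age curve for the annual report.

My curve can only be as good as those calls, and 1:5 is a livestock dilution. At that strength, something like a fifth to a quarter of unexposed dolphins can read positive, probably from nonspecific blocking. That would lift the least exposed age groups most and flatten any real trend.

So I will retest before modeling. Each well gets 5 µL serum and 95 µL diluent, making 1:20. I will compute inhibition as 100 × (1 − sample optical density / negative control optical density) and retain the 40% threshold. Rose Bengal cannot weed out the false calls for me, because it misses some infected dolphins.

Since 1:20 is provisional, I will also request culture-confirmed sera and dozens of documented negatives from dolphins under human care. Duplicates at 1:5, 1:10, 1:20 and 1:40 will show which dilution detects the most cases with no false positives. I expect 1:40 to start losing cases.

Then I can regress the new calls on age, noting that early responses may be missed and degraded carcass sera may behave differently.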